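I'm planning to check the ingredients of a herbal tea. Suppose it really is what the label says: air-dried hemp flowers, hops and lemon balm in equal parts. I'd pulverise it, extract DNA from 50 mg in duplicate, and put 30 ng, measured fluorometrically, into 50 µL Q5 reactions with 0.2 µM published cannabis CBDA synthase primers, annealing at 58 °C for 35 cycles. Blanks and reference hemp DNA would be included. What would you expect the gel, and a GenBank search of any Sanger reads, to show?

The hops catch my eye, because Humulus is a very close relative of Cannabis and carries genes from the same family as CBDA synthase. Could it crowd out the hemp or add a product of its own?

Take the amounts first. Equal weights won't yield exactly equal DNA, but a third of 30 ng is 10 ng, which is roughly ten thousand haploid hemp genomes. Even a tenth of that would amplify comfortably in 35 cycles, and about 20 ng of other plant DNA is far too little to hinder a 50 µL reaction.

To compete, a hop gene would need to bind both primers well, especially at their 3′ ends. The hop genes have diverged considerably from the cannabis synthases, so any mismatched priming would start well behind thousands of matching templates. Lemon balm is much more distant still. I don't see either obscuring the hemp.

So I'd expect a clear band of the predicted size in both duplicates, level with the reference hemp band and probably about as bright, with nothing in the blanks. The Sanger reads should return Cannabis sativa CBDA synthase as their top hits, at around 99% identity or better, perhaps with a few double peaks from hemp's own alleles and gene copies. That confirms hemp in the tea. The hops and lemon balm won't appear, since these primers don't target them.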